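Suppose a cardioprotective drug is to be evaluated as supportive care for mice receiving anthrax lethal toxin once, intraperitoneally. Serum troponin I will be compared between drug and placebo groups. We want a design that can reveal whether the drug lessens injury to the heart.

A drug can visibly lower troponin only while the placebo group's level is raised. In some mice that window spans roughly 6–36 h, whereas sickness seldom begins before 55–60 h. Waiting for sickness can thus yield two normal values despite heart damage, and routine histology cannot be trusted to separate the groups.

It follows that sampling must precede illness, at about 24 and 48 h and preferably also 6–8 h. Because the window's end differs among labs, pilot those times, then test the drug wherever placebo values exceed those of toxin-free controls.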